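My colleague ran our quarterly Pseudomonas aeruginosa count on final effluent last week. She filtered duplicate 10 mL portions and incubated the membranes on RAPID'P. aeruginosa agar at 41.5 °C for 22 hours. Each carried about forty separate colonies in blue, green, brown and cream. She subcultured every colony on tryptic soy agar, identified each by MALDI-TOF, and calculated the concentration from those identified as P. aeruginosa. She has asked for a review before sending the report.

Her approach is sound, and the report can go out after the usual record checks.

Counts on this medium go wrong when appearance on an effluent membrane stands in for identity. Most true colonies are tinged with brown, so a blue-green rule misses them, and the purely blue or green ones are mostly other organisms. The cheap remedy is to accept all those shades and restreak directly on the selective agar. About a quarter of the picks then fail, almost all of them non-target organisms.

Here, however, every colony was identified. Colour excluded nothing, and no organism entered the count simply because it grew on the membrane. A selective restreak would only give a less certain answer to a question that MALDI-TOF has already settled.

Finish the review in the normal way.

1. Check that the filtration blank and positive control behaved as expected.
2. Confirm the incubation and counting records. Her 22 hours falls within 21 ± 3 hours, and both membranes are within 10–80 colonies.
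3. Match each colony to a pure subculture and an identification that meets the laboratory's species-level threshold. Repeat any weak or mixed identification.
4. Add up the P. aeruginosa colonies from both membranes.
5. Calculate the count per 100 mL as identified colonies × 100 / total mL filtered. With 20 mL filtered, this is five times the sum.
6. Check that the duplicates agree within the laboratory's usual limits.
7. Report the concentration with the volume, medium, incubation conditions and identification method.

As with any culture count, the figure covers the organisms recovered under the stated conditions. She should apply no deduction for false positives, because the identifications have already excluded them.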